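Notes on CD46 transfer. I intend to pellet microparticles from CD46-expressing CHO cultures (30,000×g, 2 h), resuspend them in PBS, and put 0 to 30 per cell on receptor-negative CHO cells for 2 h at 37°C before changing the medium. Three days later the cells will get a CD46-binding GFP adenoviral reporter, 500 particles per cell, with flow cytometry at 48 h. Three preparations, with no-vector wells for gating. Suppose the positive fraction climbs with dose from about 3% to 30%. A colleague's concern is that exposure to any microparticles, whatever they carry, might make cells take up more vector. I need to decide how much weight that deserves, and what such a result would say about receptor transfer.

The pellet will contain CD46-bearing membranes along with other proteins, nucleic acids and some medium components. During the two-hour exposure, a fraction binds or enters cells, and most of the remainder leaves with the medium change. Retained material can join the plasma membrane, stay attached outside or be degraded in lysosomes. Three days then pass, allowing roughly three or four divisions before any vector arrives.

For the colleague's mechanism to explain the result, at most 30 particles per cell would have to leave those descendants about ten times more susceptible. Membrane perturbation and stimulated endocytosis generally subside within minutes to hours, and few free particles remain to carry vector in. The particles also come from CHO cells, so their ordinary components offer recipients little that is new. A small shift in the 3% background is plausible, but a rise to 30% is unlikely.

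The same interval also depletes transferred CD46, which is diluted roughly tenfold by division and further by turnover. However, the vector binds multivalently, and one successful genome can make a cell GFP-positive, so modest receptor levels can suffice. CD46 mRNA, or expression plasmid if present, could also travel in the pellet and replenish the protein. The final count requires vector entry, nuclear delivery and new GFP synthesis, so it reports productive entry without identifying where the receptor was made.

The nonspecific-uptake concern therefore deserves little weight. A dose-dependent rise from 3% to 30% would be good evidence that the microparticles confer functional CD46 on recipients, although it would not distinguish delivery of finished protein from delivery of its coding sequence. Parental CHO microparticles at the top dose would be an inexpensive confirmation and should leave the positive fraction near 3%. A CD46-blocking antibody added before the vector should remove most of the increase.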